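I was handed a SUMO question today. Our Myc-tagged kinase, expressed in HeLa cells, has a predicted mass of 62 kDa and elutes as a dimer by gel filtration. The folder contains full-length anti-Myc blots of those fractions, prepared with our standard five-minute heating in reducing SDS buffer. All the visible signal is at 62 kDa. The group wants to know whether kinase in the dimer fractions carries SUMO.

Could anything keep the antibody from reaching SUMO? That becomes a concern when an oligomer stays together through reducing SDS-PAGE, because it can keep some epitopes hidden on the membrane. Such a sample needs prolonged incubation in 2× SDS loading buffer to release monomers. Our kinase, though, already runs at 62 kDa. It is a dimer in solution, and routine preparation separates it. Longer heating would only risk damage, so I will do an ordinary immunoprecipitation and blot.

1. I will make fresh lysate with protease inhibitors and N-ethylmaleimide, keeping it cold so that SUMO stays attached.
2. I will repeat the gel filtration, pool the dimer fractions and immunoprecipitate with anti-Myc. Matching fractions from untransfected cells will show the background.
3. I will wash the beads and heat them for the usual five minutes in reducing SDS loading buffer.
4. I will run duplicate lanes, probing one set for Myc and the other for SUMO. A known SUMOylated protein will serve as the positive control.
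5. I will look near 77–82 kDa for a singly modified subunit, and roughly 15–20 kDa higher for each additional SUMO. Modified forms are often scarce, so I will take long exposures too. A candidate should appear with both antibodies, since SUMO signal alone could belong to a binding partner.
6. I will check any candidate by treating a parallel portion of beads with SUMO protease before elution, after washing out the N-ethylmaleimide. A real conjugate should disappear with the enzyme and persist in a mock treatment.

If the positive control works, the kinase is recovered well and no shifted band appears, I will report that SUMOylation was not detected in the dimer fractions under these conditions.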